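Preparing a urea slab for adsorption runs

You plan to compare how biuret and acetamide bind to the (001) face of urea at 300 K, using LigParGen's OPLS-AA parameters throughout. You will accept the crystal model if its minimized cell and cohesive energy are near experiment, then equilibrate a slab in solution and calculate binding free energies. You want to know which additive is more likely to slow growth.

A quick result could report binding to (001) when that face no longer exists. LigParGen's urea is effectively distinct from tabulated OPLS-AA, and its form I can collapse at 300 K even though both acceptance numbers look good. Evidence for the collapse goes no further than one case inspected by eye, so test it directly.

**Check:** Simulate the unrestrained bulk crystal for about 10 ns at 300 K and 1 atm, with independent axis scaling, under both parameter sets. Jumbled molecules stuck in place mean failure. A pass retains the experimental arrangement and steady lengths near experiment, with a and b averaging the same. If neither passes, examine the setup and try another force field.

**Cause:** Overbinding by stronger partial charges is the likely explanation. Carbon Lennard-Jones parameters and one angle term also differ.

**Fix:** Replace every urea parameter with tabulated OPLS-AA or GAFF-D3. Include dissolved urea, because LigParGen also makes the solution too dense. Compare solution density and diffusion with experiment, then rebuild the slab from experimental coordinates with the model that passes.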